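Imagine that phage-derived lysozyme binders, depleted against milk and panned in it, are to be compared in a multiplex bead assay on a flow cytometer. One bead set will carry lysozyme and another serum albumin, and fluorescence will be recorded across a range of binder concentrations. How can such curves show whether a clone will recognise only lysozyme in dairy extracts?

Add beads carrying α-lactalbumin, lysozyme's milk relative, in the form your extracts contain. For simple binding at free binder concentration C, background-corrected fluorescence is F = Fmax × C/(Kd + C). Each curve therefore reports only its own protein's Kd, so albumin beads say nothing about α-lactalbumin. Discrimination requires the ratio R = Kd(α-lactalbumin)/Kd(lysozyme).

Depletion does not guarantee a large R. With one oligomer-prone scaffold and immobilised, calcium-depleted α-lactalbumin, R can be about one, making this a risk for your clones. Fit both curves even when milk background is low, and keep clones whose R is large enough for your extracts.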